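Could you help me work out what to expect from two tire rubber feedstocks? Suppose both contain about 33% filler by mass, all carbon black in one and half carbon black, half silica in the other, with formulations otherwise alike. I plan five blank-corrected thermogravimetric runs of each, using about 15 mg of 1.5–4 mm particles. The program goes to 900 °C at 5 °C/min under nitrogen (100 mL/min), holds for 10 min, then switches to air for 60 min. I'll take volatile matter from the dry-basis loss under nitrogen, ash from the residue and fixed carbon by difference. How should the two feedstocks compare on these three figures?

I'll start with where each component goes. Rubber and oils leave under nitrogen, mostly by 500 °C. Carbon black stays until air arrives, while silica survives both stages. Replacing half the filler should therefore move about 16.5 percentage points from fixed carbon to ash.

Could the heating rate change how much rubber chars? The usual tire rubbers leave very little char, and changing the ramp mainly shifts their decomposition temperatures. Millimetre particles equilibrate thermally within roughly a minute or less, so they keep up with 5 °C/min. I'd allow a point or two of char, similar in both feedstocks and far short of the expected gap.

Next I wonder whether the nitrogen stage really leaves the carbon alone. At an assumed 10 ppm oxygen, the purge could burn roughly 0.05 mg while hot, under half a percent of the sample. Carbon can also reduce zinc oxide near 900 °C, releasing zinc vapor and carbon monoxide, but that involves only a point or two, and both feedstocks have ample carbon for it. An alumina pan adds no significant chemistry, and the later hour in air supplies far more oxygen than 5 mg of carbon needs.

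Is the silica itself inert? Its reduction by carbon needs temperatures well above 900 °C. It does lose water from surface hydroxyls after drying, but a few percent of 16.5% adds less than a point to volatile matter.

So I expect nearly equal volatile matter, with about 16 points less fixed carbon and 16 points more ash in the silica blend. Assuming a few percent of other minerals, my rough figures are 63–65% volatiles, 33–35% fixed carbon and 2–4% ash for the carbon black feedstock, against 63–66%, 17–18% and 18–20% for the blend.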